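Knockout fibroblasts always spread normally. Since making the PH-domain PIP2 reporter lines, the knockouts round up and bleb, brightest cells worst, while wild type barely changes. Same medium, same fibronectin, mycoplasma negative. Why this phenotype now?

My best bet is that the reporter is sequestering PIP2, and the knockouts have less reserve. PH domains compete with ezrin, radixin and moesin for PIP2, weakening the attachment between membrane and cortex. If your knockout already lowers PIP2 or weakens that attachment, a dose that wild type tolerates could cause blebbing, with the brightest cells worst.

The next possibility is that the knockouts simply express more reporter. Compare the lines by flow, then plot spread area against total fluorescence per cell at identical settings. If both genotypes fall on one curve, it's dose, and matching expression should fix it. If knockouts bleb at lower brightness, they really are more sensitive. Less likely is stress from the fluorescent protein, transduction or selection, which would call for fresh pools made with less vector.

To separate these, transiently transfect both parental lines with the reporter, fluorescent protein alone, and a nonbinding mutant (R40L if yours is PLCδ1 PH). The next day, replate on fibronectin for an hour or two and score about 50 to 100 cells per condition at matched brightness. Blebbing only with the intact domain points to sequestration, while blebbing with all three suggests general expression stress. Reduced cortical phospho-ERM would support the mechanism, as would rescue by modest PIP5K expression.

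For imaging, sort the dimmest usable cells with the same gate for both genotypes, or remake the lines with a weak or inducible promoter. Check that spreading matches the parental cells, and freeze early, since poorly attached cells get lost with each passage. If even dim cells bleb, try the lower affinity Tubby R332H domain, or stain fixed parental cells for PIP2 using a protocol that preserves the plasma membrane.

I wouldn't trust PIP2 comparisons from the current lines, but keep them. Greater sensitivity at matched expression could be a real clue to what your gene does.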